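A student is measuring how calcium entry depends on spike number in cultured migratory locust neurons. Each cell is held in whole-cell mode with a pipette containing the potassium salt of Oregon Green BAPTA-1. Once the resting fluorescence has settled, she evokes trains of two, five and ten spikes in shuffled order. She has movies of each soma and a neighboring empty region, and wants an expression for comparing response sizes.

Comparing raw peaks would confuse brighter cells with larger responses. Measured light is background plus dye amount times a calcium-dependent brightness. Subtracting background and dividing by the resting value therefore cancels dye amount, provided it stays steady and cytosolic.

That condition can fail when cultured locust neurons are bulk-loaded with AM esters, several of which they sequester and expel. Here the pipette continuously supplies the salt form directly to the cytosol. She can keep her indicator, calculate the usual background-subtracted ΔF/F = (F − F₀)/F₀, and plot its peak against spike number.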